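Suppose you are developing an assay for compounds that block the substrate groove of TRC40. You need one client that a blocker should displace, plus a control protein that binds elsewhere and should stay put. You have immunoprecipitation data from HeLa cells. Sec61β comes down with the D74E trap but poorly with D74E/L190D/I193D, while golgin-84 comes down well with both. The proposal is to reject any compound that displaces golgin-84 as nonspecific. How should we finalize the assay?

That rejection rule could throw away your best compounds. It assumes that the aspartate mutant has no working groove, when the substitutions may simply have changed its preferences. Golgin-84 has a histidine in the middle of its transmembrane segment, and that feature predicts retention by this mutant. If it occupies the groove, a true blocker could displace it too.

Qualify your control by reversing the charge. Immunoprecipitate D74E, the aspartate mutant and D74E/L190K/I193K from detergent-free cytosol, with wild type and empty vector alongside. Blot, divide client by bait, and express each ratio relative to D74E.

Expect golgin-84 to fall with the lysines, which suggests charge-sensitive groove binding and disqualifies it. A better candidate persists with both mutants, as CASP does, although that only suggests another binding mode. Notice that CASP also has the histidine. The residue tells you whom to test, and its causal role remains unproven until you mutate it.

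Sec61β can remain your displaceable client. It can reach the membrane without TRC40, but its trapping still requires the groove.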